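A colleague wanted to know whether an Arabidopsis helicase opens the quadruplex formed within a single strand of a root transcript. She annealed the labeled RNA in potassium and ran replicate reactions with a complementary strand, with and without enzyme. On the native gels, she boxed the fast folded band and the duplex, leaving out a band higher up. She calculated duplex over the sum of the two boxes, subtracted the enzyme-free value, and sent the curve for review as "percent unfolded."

This curve could credit the helicase with opening a fold that stayed intact. The upper band may be an intermolecular quadruplex, which yields identical duplex and could account for the entire signal. Excluding it inflates the percentage, and subtracting the control does not identify the source.

She should first check the assignments against RNA alone, a duplex marker and a lithium-annealed sample, in which an intermolecular band should fade.

The essential revision is to requantify the scans, dividing each band by all the RNA signal in its lane. With m as the fast band's fraction, intramolecular unfolding is 1 − m(t)/m(0). Plotting every fraction will show whose loss feeds the duplex.

Her claim stands if m falls reproducibly, and further with enzyme than without. She can then fit m to c + A·exp(−kt) for an apparent rate. If m is level, she should write "no detectable intramolecular unfolding" and verify activity on a two-tetrad substrate. Too little is known about this selectivity to predict the outcome for her enzyme.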